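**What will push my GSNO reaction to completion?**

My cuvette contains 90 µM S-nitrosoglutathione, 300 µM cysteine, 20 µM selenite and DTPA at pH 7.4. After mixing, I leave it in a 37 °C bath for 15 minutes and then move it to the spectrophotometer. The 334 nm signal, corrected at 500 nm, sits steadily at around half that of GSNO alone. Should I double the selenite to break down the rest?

**Accepted answer**

It probably finished while it was in the bath. At those concentrations GSNO lasts about five minutes or less. Other products then build up, absorb broadly and level off at roughly the time you begin reading. Your 500 nm correction cannot fully remove them, and extra selenite may make the result look worse.

Mix the next sample in a heated cuvette holder. Take a spectrum of GSNO first, add selenite followed by cysteine, and rescan twice a minute for half an hour. Find the trough in A334 − A500 and report (A_start − A_min)/A_start together with its time. If the curve turns upward, at least that fraction has decomposed. Loss of the distinct 334 nm band supports completion, while rising raw A480 points to secondary products.

A cuvette with only cysteine and selenite in buffer will show that background, although it may not match your sample well enough to subtract. For a clearer view of the extent, try lowering selenite to 0.5–3 µM. Meanwhile, do not quote your plateau as percent decomposition.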